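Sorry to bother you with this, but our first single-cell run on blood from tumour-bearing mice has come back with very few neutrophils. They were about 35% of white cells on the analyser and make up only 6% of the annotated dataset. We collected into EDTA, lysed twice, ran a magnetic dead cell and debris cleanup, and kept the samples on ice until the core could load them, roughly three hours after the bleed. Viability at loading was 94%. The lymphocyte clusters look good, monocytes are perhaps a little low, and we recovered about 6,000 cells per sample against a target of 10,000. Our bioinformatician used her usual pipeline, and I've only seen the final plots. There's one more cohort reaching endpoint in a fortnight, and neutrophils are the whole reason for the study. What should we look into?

Look at the analysis first, because your neutrophils may well still be in the raw data. They contain so little RNA that standard pipelines often discard them as empty droplets or poor cells. Your numbers fit: restoring them to 35% would add about 2,700 cells per sample, much of your shortfall.

Assuming this was a 10x run, ask your bioinformatician to do the following:

- Return to the unfiltered matrix, or rerun Cell Ranger with force-cells at about 10,000 to 12,000 and intronic reads included.
- Lower the minimum to about 100 to 200 genes per cell and relax any UMI cutoff.
- Look for a distinct low-count cluster expressing Csf3r, Cxcr2, Retnlg and Mmp9. S100a8 and S100a9 alone can reflect ambient RNA, and Ly6g is poorly detected.
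- Check the annotation, since immature neutrophils in tumour-bearing mice can be labelled as monocytes.

If they reappear, this run is probably usable, and I'd keep the preparation similar so that the cohorts are comparable. If not, there are two likely losses at the bench:

- The magnetic cleanup may have removed them. These kits generally bind phosphatidylserine in calcium-containing buffer and can catch live neutrophils and monocytes carrying activated platelets. Skip it if viability is already above about 85 to 90%.
- Double lysis and the three-hour wait may have damaged them, which viability after cleanup can conceal. Lyse once, add RNase inhibitor, and book the core so that you load within about an hour.

To separate these, take one spare blood sample through the protocol this week, ideally from a tumour-bearing mouse, and count Ly6G-positive cells with counting beads after each step.

If prompt loading is impossible, fix the cells immediately for a probe-based assay such as 10x Flex, which handles neutrophils well, and order the reagents now. Either way, run flow cytometry on the final suspension so that you know what actually went in.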